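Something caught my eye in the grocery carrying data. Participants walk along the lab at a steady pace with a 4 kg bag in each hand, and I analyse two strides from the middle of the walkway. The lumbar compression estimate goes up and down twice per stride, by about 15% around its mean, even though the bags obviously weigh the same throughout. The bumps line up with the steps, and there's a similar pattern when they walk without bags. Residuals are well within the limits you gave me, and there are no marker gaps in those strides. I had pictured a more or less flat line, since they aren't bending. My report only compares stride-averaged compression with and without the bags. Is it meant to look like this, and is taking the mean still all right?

Yes, it's meant to look like that, and taking the mean is fine. The body rises and falls with every step, so the spine has to accelerate the trunk, arms and bags as well as support their weight. The trunk muscles also work in bursts around each heel strike to keep the person upright. With two steps per stride, you get two bumps.

A swing of about 15% is quite plausible for steady walking, and seeing the same pattern without bags supports that explanation. With good residuals and no marker gaps, there's nothing here to fix.

Average over complete strides, from one heel strike to the next of the same foot, so that peaks and troughs are represented evenly. Then average the two strides to get one value per participant per condition, and compare those as pairs. Expect the bags to add more than their combined weight of about 78 N, because extra muscle force also compresses the spine.

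In the report, call the outcome stride-averaged compression so that nobody reads it as a peak, and give walking speed for both conditions, since speed affects the load too. One sentence would cover the pattern: "Compression fluctuated by about 15% around its mean with each step, as expected in walking, and was averaged over two complete strides."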